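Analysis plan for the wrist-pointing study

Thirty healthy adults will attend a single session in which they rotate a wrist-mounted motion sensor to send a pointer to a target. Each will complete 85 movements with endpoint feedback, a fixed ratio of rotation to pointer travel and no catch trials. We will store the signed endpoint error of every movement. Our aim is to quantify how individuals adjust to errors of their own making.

The primary outcome will be estimated from steady-state movements only. Participants must first acquire the rotation-to-pointer ratio, and the resulting run of large, similarly signed errors would bias a full-session rate downward by an amount that depends on their initial misjudgment.

For each participant, candidate windows will comprise the last n movements, for every n from 10 to 85. Each will receive an intercept-only bisquare fit. We will select the window that minimizes the 95% interval width, 2·t(0.975, n−1)·SE. Within it, error change will be robustly regressed on current error with an intercept. We will report the sign-reversed slope, its confidence interval and the movements included.

Selections will be inspected graphically and flagged if they are very short, drifting or offset from zero. Since evidence for this rule is largely simulated, a sensitivity analysis will delay each window's start by five movements. Rates will be interpreted as indices against shuffled within-window errors, which should give values near one, and will not be compared with rates from perturbation experiments.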